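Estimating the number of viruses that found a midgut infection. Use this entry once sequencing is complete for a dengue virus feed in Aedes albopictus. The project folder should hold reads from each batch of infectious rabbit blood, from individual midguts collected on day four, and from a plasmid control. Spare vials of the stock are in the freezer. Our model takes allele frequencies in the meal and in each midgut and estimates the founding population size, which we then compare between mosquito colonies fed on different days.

Validate the input frequencies before fitting. Blood may oxidize guanine, which is then miscopied and read as G>U. The model treats these false alleles as variants that failed to pass into the midgut, so it can underestimate the founders. Because the excess varies by batch, it can also mimic a colony difference.

1. Call each sample separately at matched depth, and keep rare variants. A blanket 2% cutoff could erase most genuine input diversity. Estimate background from the plasmid, remembering that it never contacted blood and cannot rule out damage there.
2. Count all twelve substitution types in genome orientation, keeping G>U apart from C>A so that the signal is not diluted. Calculate each X>Y rate as Y bases at consensus X sites divided by total depth at those sites.
3. Compare these spectra across meal batches and midguts, and plot calls along the genome, colored by type. This is the decisive check, since damage can survive read filters and recur in replicates. Scattered, rare G>U enriched only in meals suggests damage in blood. An excess everywhere points to a shared cause, such as library preparation.
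4. Replace an affected baseline with an unaffected meal from the same stock, or sequence a spare vial, because this preserves real G>U alleles. If neither is possible, exclude G>U within the affected frequency range from meals and midguts equally. Mark those calls as uncertain.
5. Recompute diversity with and without G>U in every sample, using 1 − Σp² per site for allele frequencies p. Include raw-count metrics, but do not rely on Shannon entropy alone, since it may barely move while nucleotide diversity is inflated severalfold. Check that same-stock meals now agree better.
6. Fit the model with the validated input, and report whether any colony difference survives the correction.

These precautions rest on few observations, and oxidation has not been directly tested. If your spectra are comparable, fit the uncorrected data.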